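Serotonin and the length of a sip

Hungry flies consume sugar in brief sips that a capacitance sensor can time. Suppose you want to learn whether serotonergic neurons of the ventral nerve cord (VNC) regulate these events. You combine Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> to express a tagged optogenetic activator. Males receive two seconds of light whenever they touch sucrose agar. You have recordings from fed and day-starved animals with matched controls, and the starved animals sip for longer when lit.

The usual first move is to confirm fluorescence in the nerve cord and declare a VNC effect. This overlooks the head, where the same genotype can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. Their small number does not make them harmless. The SEL cells occupy the position of known sugar-responsive neurons, so an apparent cord phenotype could originate in the brain.

Dissect brains as well as cords from several flies of the behavioral genotype. Visualize the activator's tag together with serotonin, and count the labeled cells in each of the two clusters. Assume they were stimulated unless you can show that they lack expression. Then name the whole population in your conclusion: combined activation of VNC, SEL and PLP neurons prolonged sips after starvation.

Any narrower claim needs another experiment. Either drive SEL cells selectively, or abolish the brain expression and test again. Only an effect that survives verified loss of brain labeling can be assigned to the cord. Evidence for SEL is itself thin, because position does not establish function.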